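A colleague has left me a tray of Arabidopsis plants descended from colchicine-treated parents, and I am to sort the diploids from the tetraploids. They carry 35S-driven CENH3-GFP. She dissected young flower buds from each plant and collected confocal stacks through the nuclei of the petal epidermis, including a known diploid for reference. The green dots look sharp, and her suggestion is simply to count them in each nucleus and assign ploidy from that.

Young buds and green dots make me pause over which cells were imaged. Male meiocytes, tetrads and early microspores typically contain an autofluorescent dot that imitates a centromere until the mid-uninucleate stage. If I were counting spores with a WOX2 reporter, I would wait for the late uninucleate stage, when real labeling is present in one decondensed nucleus.

These stacks show petal epidermis, though. The cells are somatic, so that spore dot and its timing have no bearing on them, and 35S is a suitable promoter here. I can use her images as she proposed.

I will count through each complete, nondividing nucleus and tabulate the results by plant. Diploids should cluster at or slightly below ten, and tetraploids at or somewhat below twenty. Neighboring centromeres sometimes merge, but losing a dot or two will not confuse those classes.

Dot counting has had mixed results across labs, so I will score her known diploid first to check that it comes out near ten. Then I will work through the tray and label the pots.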